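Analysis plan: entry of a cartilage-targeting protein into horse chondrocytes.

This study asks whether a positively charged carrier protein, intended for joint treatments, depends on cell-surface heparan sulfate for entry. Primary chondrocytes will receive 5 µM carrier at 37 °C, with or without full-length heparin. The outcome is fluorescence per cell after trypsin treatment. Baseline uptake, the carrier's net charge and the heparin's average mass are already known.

Uptake will be analysed across a heparin series running from carrier excess to at least threefold excess of binding sites. Site concentration is chain molarity (µg/mL divided by kDa) times capacity, roughly the magnitude of chain charge over carrier charge. A single dose could mislead, because scarce long chains may either inhibit uptake or multiply it, probably through aggregate endocytosis. Laboratories differ, so no direction is assumed. We will attribute an increase to aggregates if it accompanies light-scattering particles, becomes inhibition with excess heparin and at 4 °C, and is absent with short fragments.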